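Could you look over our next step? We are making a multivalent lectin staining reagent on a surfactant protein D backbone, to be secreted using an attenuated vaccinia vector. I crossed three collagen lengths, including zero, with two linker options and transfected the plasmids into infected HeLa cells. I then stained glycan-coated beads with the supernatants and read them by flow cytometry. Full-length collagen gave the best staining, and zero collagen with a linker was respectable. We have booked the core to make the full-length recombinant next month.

Please extend that booking to include the zero-collagen linker construct. Bead staining depends on how much reagent is secreted as well as how well it binds. A collagen-containing fusion can lead after transfection, then yield so little from a recombinant that the order flips, even in identical cells with an identical cassette.

Freeze your remaining supernatants while both viruses are made. When the stocks have been sequenced and titred, run matched HeLa infections, keeping multiplicity and collection time equal.

Stain one bead lot with serial dilutions of the old and new material, using fixed cytometer settings. For each sample, interpolate the dilution factor giving a chosen median fluorescence below the plateau. Compare the ratio between designs before and after insertion. If staining weakens, a reducing blot for a shared epitope will help separate scarce protein from poorly functioning protein.

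Adopt whichever recombinant repeatedly supplies more staining activity per millilitre and replicates like the empty vector. The risk is untested for your lectin and rests on limited evidence, so let this direct comparison decide.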